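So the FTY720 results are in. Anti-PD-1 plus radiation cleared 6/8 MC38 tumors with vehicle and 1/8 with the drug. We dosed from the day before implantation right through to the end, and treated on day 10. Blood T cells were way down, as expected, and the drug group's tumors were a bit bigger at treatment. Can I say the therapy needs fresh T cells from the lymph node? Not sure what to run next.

Not yet. Dosing from before implantation also blocked the initial seeding of tumors with T cells, so the therapy may simply have had no resident cells to work with. Even brief blockade at implantation can prevent later cures after blood counts recover, though that needs checking with MC38 and anti-PD-1. The larger starting tumors add a second confound.

Repeat with vehicle, continuous FTY720, a single dose at implantation and FTY720 starting on day 9, each with and without therapy. Use about ten mice per treated group, size-matching at treatment. A usual dose is 1 mg/kg daily. Before irradiation, confirm blood lymphopenia, or recovery in the single-dose arm. Count intratumoral CD8 cells in satellite mice on day 10, including the residency marker CD103.

If late dosing abolishes cures despite comparable starting infiltrates, that supports a need for newly recruited T cells, though it doesn't prove they come from the draining node. If cures persist, the cells already in the tumor are probably sufficient. If the single dose abolishes cures, losing the early response could explain your result by itself.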